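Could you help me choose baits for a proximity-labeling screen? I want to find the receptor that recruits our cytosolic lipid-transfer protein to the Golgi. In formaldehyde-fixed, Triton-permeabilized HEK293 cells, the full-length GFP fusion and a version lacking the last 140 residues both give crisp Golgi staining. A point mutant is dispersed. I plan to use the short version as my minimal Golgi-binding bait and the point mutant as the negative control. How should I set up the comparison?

First confirm that the short bait targets efficiently in living cells, because your whole comparison depends on it. Permeabilization can drain the cytosolic pool and leave a small bound remnant looking crisp. Your dispersed mutant does not rule this out. The two could be equally defective, leaving the screen little difference to detect.

1. Express all three constructs near endogenous levels, and include free GFP as a baseline.
2. Label with 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. Take live confocal images at 37°C, recording faint cytosol without saturating the Golgi.
4. Mask the Golgi from the dye alone, starting at the image mean plus five standard deviations. Inspect the masks and keep one rule.
5. After background subtraction, calculate 100 × summed Golgi GFP / summed cellular GFP for 20–30 cells per construct across independent transfections.

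Use the short bait if it approaches full length, and otherwise use full length. Keep the negative control only if it scores low live, since processing can also erase targeting. These effects differ between labs, so check each construct live and processed before committing to mass spectrometry.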